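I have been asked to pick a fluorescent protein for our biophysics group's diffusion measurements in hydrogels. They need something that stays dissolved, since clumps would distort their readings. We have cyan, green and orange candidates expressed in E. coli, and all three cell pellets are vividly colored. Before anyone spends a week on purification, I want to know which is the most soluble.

Most people would sonicate, spin and trust a glowing supernatant. But aggregates can glow too, and sonication can scatter them into that fraction. I'll skip sonication, rock the cells in mild B-PER detergent (4 mL/g, 15 minutes), and spin above 20,000 × g for 10 minutes. After matching the supernatant (S) and resuspended pellet (P) volumes, I'll rank by background-subtracted fluorescence, S/(S + P), with mEGFP confirming lysis. Other labs' experience is mixed, so I'll try split cultures both ways. The winner still needs size-exclusion chromatography.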